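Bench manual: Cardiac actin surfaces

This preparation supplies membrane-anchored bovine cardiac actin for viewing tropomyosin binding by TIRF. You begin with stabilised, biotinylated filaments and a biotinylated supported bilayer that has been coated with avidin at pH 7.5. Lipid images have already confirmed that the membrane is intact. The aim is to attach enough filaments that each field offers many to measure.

A quick high-salt loading could wrongly suggest that your cardiac actin is poorly biotinylated.

1. Load at 50 mM KCl for about ten minutes per addition. Avidin's positive charge brings negative actin within binding distance, and high salt removes that help.
2. If high salt is required, substitute neutravidin, which tolerates it, or native streptavidin, whose repulsion it screens.
3. Test unbiotinylated filaments alongside, because coverage cannot prove specificity. If many stick, use neutravidin.
4. Compare low and high salt with your own preparation, because this guidance is largely qualitative.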